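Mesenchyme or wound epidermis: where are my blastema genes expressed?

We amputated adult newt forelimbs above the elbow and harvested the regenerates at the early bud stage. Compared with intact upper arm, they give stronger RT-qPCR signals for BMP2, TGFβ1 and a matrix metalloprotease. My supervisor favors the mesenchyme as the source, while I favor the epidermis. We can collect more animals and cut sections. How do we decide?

Add erythrocytes to your candidates, along with endothelium and leukocytes. Roughly nine in ten adult newt blood cells are nucleated red cells, and they contain transcripts for BMP2, TGFβ1 and several metalloproteases. They collect in dilated stump capillaries and later clump in distal blastema vessels, so your result could arise with neither mesenchyme nor epidermis changing.

1. Run all three assays on whole blood, regenerates and intact arm together.

2. If blood is positive, separate erythrocytes from leukocytes. Wash the cells on a 15 µm mesh, then spin the retained cells through 30% Ficoll at 100 g for 20 minutes. Expect over 99% purity, but verify it under the microscope. Repeat the assays, including controls without reverse transcriptase because these cells have genomic DNA.

3. Localize the transcripts in early bud sections. This step matters most, since positive blood only establishes a possible source. Identify erythrocytes and vessel walls explicitly, and score whether each positive cell lies inside a vessel. DAPI labels red cells too, and you need negative controls for autofluorescence. Choose in situ hybridization over antibodies because protein can move. TGFβ1 and BMP2 staining fades in erythrocytes entering the blastema, possibly through secretion.

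4. For an extra, unvalidated estimate, measure an adult globin transcript in every sample. With linear quantities, the erythrocyte share is approximately (target/globin in purified erythrocytes) ÷ (target/globin in tissue). This treats circulating and local red cells as alike, although maturity and nearness to the wound may make them differ, so compare it with your sections.

Until you have localized the signal, describe enrichment in whole tissue and name both accumulated erythrocytes and resident cells as candidates. Don't write off a blood contribution as contamination. It may have a function, though nobody has shown that regeneration requires it.

This picture rests on a single newt species, the red cell share of bulk signal remains unmeasured, and results from other labs are inconsistent. Use these steps to see whether it holds in yours.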